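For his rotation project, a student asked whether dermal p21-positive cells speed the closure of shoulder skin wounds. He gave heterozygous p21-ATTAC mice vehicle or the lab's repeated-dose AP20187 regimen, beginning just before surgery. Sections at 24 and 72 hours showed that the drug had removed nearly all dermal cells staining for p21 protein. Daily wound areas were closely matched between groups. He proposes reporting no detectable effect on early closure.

The usual reading takes overlapping curves to mean that the targeted cells were not needed, and its weakness is that it assumes they died. That assumption is doubtful in heterozygotes given a single 2 mg/kg dose, which probably make too little caspase. An unverified null of that kind should be repeated in homozygotes.

Here, however, the sections show that the dermal cells were removed, so low transgene dosage does not explain the result. Treatment also began at surgery, which matters because wound edges make p21 from stored mRNA in as little as 90 minutes, and the cells contribute mainly during the first three days.

He should proceed with his report, and he has no need to breed homozygotes. He should divide each area by its day 0 value and present the group difference over days 1–3 with a confidence interval, beside the depletion counts. The claim should cover only the depleted dermal population. Findings on these cells are mixed between laboratories, so he should check how large a delay his interval still allows.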